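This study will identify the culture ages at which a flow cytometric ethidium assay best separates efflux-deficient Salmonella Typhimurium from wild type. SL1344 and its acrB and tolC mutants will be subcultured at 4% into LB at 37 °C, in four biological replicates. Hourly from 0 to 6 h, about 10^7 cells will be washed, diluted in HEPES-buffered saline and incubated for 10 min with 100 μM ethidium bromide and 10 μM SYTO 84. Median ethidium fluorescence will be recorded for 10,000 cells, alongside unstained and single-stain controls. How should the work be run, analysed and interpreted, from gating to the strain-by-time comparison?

Your 25-fold dilution allows about 4.6 doublings, so expect exponential growth around 1–2 h and slowing from roughly 3 h. Dye won't run out: 1 mL supplies about 6 × 10^9 ethidium molecules per cell, against roughly 10^7 binding sites.

Ethidium brightness does depend on nucleic acid content, which falls severalfold as growth slows. However, strains of the same age share that change, so it largely cancels in mutant-to-wild-type ratios. Misleading you would take a large difference between these similarly growing strains, which is unlikely. Your question also concerns ethidium itself, so it needs no second substrate.

Run it as planned, recording OD600 and staggering staining so every tube gets 10 minutes, then reading without washing out the dye. Set compensation from the single stains and fix voltages with the brightest mutant on scale. Gate on scatter and SYTO 84, generously enough to retain small stationary cells, and exclude aggregates. Analyse log median fluorescence for strain, time and their interaction, with culture as a random effect, and report each mutant-to-wild-type ratio with its interval. Expect low wild-type fluorescence throughout and the best separation at about 1–3 h. Later narrowing is consistent with reduced envelope permeability and need not mean that efflux has stopped.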